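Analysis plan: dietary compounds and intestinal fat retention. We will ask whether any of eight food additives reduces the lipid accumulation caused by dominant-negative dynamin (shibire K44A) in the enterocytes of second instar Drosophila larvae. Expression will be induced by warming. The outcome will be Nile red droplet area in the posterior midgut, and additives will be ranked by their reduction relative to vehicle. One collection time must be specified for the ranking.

The customary choice would be a 24-hour endpoint, but that leaves almost nothing to reduce. In this system, droplets fill most of the posterior midgut at 6 hours and have largely disappeared by 24 without any additive.

We will first stain vehicle-fed mutant larvae and identically warmed driver-only controls at 0, 6 and 24 hours. This will verify the window on our food, since timing could differ with diet. Staggered shifts will equalize induction across groups. Additives will be ranked at 6 hours unless that pilot identifies a better time.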